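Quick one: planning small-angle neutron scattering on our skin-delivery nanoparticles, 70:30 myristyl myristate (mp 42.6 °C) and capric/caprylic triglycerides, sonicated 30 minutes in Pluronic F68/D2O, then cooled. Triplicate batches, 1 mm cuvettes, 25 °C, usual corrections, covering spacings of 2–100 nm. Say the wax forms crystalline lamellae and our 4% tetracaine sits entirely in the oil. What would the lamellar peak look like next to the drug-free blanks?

A neutron Bragg peak requires scattering length density to vary periodically. The strongest contrast here is between hydrogenous particles and D2O, which gives low-q scattering whether or not lamellae exist. Dry wax lamellae contain no D2O layers, so their peak could be lost in the incoherent hydrogen background. They do, however, align hydrogen-poor ester groups in planes between hydrocarbon chains, giving a modulation of roughly 0.3 × 10⁻⁶ Å⁻². Assuming around 10% wax, a rough estimate is a peak of several hundredths of a cm⁻¹ on a background of a few tenths. That is modest but measurable, although heavy dilution could hide it. Without lamellae, this region would be smooth, since Pluronic contributes only broad scattering.

Temperature could matter if the wax were close to melting. At 25 °C it is about 18 degrees below its pure melting point, and the oil and drug are unlikely to erase that margin. Tetracaine could slightly change how much wax dissolves in the oil, but this would affect peak area rather than spacing.

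Loaded and blank particles should therefore show a small peak at essentially the same position, roughly q = 0.16–0.18 Å⁻¹ for a 3.5–4 nm repeat, within the measured range. Drug confined to the oil changes neither the repeat nor the contrast within the crystals. Width and background-subtracted area should also be similar at matched crystallite size and wax content, even if the baseline or low-q scattering differs.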